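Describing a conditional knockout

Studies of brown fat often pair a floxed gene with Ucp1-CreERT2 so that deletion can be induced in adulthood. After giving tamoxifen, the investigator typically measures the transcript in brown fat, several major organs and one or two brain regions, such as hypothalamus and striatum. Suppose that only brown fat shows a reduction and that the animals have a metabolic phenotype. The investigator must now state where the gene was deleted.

A tissue panel describes only what was dissected. Ucp1-CreERT2 is highly selective for brown fat, yet it can also recombine in a small fraction of cells in the choroid plexus, which lies within the brain ventricles. Few investigators would put that structure on even a long list of metabolic tissues. Bulk sampling also hides local losses. If the affected cells supply a fraction f of the transcript, complete loss delays amplification by −log2(1 − f) cycles, or about 0.03 cycles when f is 2%.

Tissues should therefore be selected after a visual survey. First, breed the driver to a sensitive fluorescent reporter such as Rosa26-tdTomato. Use the very same line, because constitutive and inducible drivers sharing a promoter can differ. Second, reproduce the age, tamoxifen regimen and housing temperature of the experiment, with Cre-negative controls for background and uninduced carriers for leakiness. Third, inspect organs widely with a fluorescence stereomicroscope and section them to identify the labeled cells. Include the ventricles and preserve the choroid plexus.

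Fourth, test every labeled site separately for the recombined target allele, or probe for the deleted exon in situ. Fluorescence only nominates sites, as the reporter may recombine more readily than the target. Fifth, revisit tissues in which the experiment activates Ucp1, such as white fat after cold exposure. Its target transcript may stay unchanged if Cre appears after tamoxifen has cleared. Sixth, consider whether the gene's function at an additional site could explain the phenotype. If so, confirm the attribution by local deletion or with an independent driver.

When no survey is available, report the tissues tested and name the choroid plexus as a known site of reporter recombination that was not examined. The evidence for this site is sparse and qualitative, and establishes neither target loss nor a physiological consequence. It matters little for genes that are silent there. Other drivers require their own surveys.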